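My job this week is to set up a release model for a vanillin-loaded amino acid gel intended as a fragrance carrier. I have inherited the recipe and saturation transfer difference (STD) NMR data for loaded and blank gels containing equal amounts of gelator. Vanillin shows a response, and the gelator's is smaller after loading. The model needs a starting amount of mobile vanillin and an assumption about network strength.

Ordinarily I would assume vanillin displaces gelator and weakens the network, but that presumes a fixed supply of sites. Exchanging vanillin could be built into stronger fibres.

I will quantify both dissolved pools at equilibrium using fully relaxed proton NMR and a coaxial standard. That gives mobile vanillin directly, and solid fractions as 1 − dissolved/total. Broad vanillin peaks in wet-gel carbon-13 cross-polarisation magic angle spinning spectra would justify modelling an incorporated pool. Extra solid gelator would hint at stiffening, but my strength input must come from rheology.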